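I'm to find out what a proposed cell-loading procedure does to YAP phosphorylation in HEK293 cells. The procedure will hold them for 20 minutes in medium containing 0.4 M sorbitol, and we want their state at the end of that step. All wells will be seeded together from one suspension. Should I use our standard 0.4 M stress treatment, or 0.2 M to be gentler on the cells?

Cell density is the usual worry with YAP, but common seeding should keep treated and control wells matched.

I would be letting a stock treatment represent another exposure. That misleads when the two differ in strength enough to engage different signaling. The regenerating mouse colon is an example: its osmotic rise equals only about 0.1 M sorbitol, which can lower YAP phosphorylation through OXSR1, whereas 0.2 M or more raises it. Reports of that reversal are mixed, so anyone modeling the colon should test it.

For such an error, though, there must be a gap between the modeled dose and the real one. My real exposure is itself 0.4 M sorbitol, so the standard treatment reproduces it exactly. Going gentler would only create a gap.

I'll use 0.4 M, give controls a matching volume of plain medium, lyse at 20 minutes and expect more phospho-S127 relative to total YAP.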